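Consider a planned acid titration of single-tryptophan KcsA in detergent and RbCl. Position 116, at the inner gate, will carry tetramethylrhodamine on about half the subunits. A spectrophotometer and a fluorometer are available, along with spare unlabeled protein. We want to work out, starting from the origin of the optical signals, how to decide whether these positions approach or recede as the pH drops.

Each spectrum sums monomers, peaking at 554 nm, and face-to-face H-dimers, absorbing near 520 nm. Let f be the fraction of dyes stacked, and let m and d be the absorptivities per dye in monomers and dimers. After blank subtraction,

A520/A554 = [(1 − f)m520 + f·d520] / [(1 − f)m554 + f·d554].

The ratio rises with f. To infer motion, we would need f to fall whenever sites separate, but f depends on alignment as well as contact. In this very preparation it rises as acid opens the gate, so the assumption yields the wrong sign. The ratio can only mark the state.

Energy transfer between identical dyes, or homo-FRET, supplies the missing information. Nearer neighbors exchange excitation more readily, lowering the anisotropy r. Channels labeled at 0.05 dyes per subunit seldom carry a second dye, so the neighbors' contribution is

Δr = r(sparse) − r(heavy).

Because earlier emission also raises r, confirm that the lifetime is constant across the titration. Converting Δr to distance would require modeling dimers and mixed labeling. For direction, simply plot Δr against pH and read its decline in acid as separation.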